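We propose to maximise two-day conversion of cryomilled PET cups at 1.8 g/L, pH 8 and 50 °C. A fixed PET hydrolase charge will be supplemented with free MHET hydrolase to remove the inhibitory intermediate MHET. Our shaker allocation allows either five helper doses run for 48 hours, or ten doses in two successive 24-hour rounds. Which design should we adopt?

Review: The second design lets a short reaction stand in for a long one. That is unsafe when an ingredient can hinder from the beginning but helps only after a product has built up. Here, relief from MHET may come too late to offset the helper's interference, whose mechanism is unsettled. Ten doses could trace a beautifully resolved decline and wrongly recommend adding none.

Free helper can lower one-day conversion even at small doses, although the terephthalic acid is purer, and yield an intermediate optimum only at about two days. Not all laboratories find this, so take the five-dose design and check. Use helper-to-hydrolase molar ratios of 0, 1:6, 1:3, 1:2 and 1:1, withdrawing samples at 12, 24, 36 and 48 hours. Normalise conversion to the simultaneous helper-free control, choose from the final samples, and verify the choice with an independent series.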